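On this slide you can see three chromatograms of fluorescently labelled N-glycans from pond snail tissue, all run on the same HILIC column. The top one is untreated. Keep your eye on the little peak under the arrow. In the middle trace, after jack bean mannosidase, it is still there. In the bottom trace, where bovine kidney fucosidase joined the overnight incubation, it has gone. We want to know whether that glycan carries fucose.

Most of you will want to say yes. But ask yourselves why it survived mannosidase. Core fucose offers the mannose arms no protection, whereas a terminal GlcNAc does protect its arm. And fucosidase purified from kidney can bring along as much as roughly 0.2% β-N-acetylglucosaminidase. That sounds negligible, but the peak is tiny and the incubation is long. Once the cap is off, mannosidase cuts the glycan back to Man1GlcNAc2. You could get this very slide without any fucose.

So you do two more things. First, treat a fresh aliquot with glucosaminidase alone and run it beside an untreated control. If the peak moves earlier, it has terminal GlcNAc. Second, weigh the molecule, because it could have both residues. In the mass spectrum, fucose is worth 146.06 daltons and GlcNAc is worth 203.08. Say "fucosylated" only when the composition includes fucose.

The contaminant's role is inferred, mind you, and preparations vary. To test yours, incubate it with a capped, fucose-free standard under matching conditions and see whether GlcNAc is lost.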